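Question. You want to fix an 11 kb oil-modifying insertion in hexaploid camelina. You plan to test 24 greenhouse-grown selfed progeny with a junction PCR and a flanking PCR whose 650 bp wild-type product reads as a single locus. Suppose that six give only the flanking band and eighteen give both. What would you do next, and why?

Model answer. The only evidence for an intact allele in the eighteen is a band's mobility. Different molecules can share a mobility, and the unexpected one then goes unnoticed. Thus uncut DNA, folded compactly, can be collected from a gel as the shorter product of self-cleavage.

A hexaploid contains homeologs that may give 650 bp too. The true target can outcompete them in wild type, but in homozygotes it is too long to amplify, leaving the primers free to copy them. About six of the eighteen should be homozygous, so abandoning the family could waste the desired plants.

I would sequence the flanking band from all eighteen and inspect the positions that differ between subgenomes. Plants yielding homeolog sequence are probable homozygotes, and should give no junction-negative seedlings among about 16 unselected offspring. If all eighteen yield target sequence, chance is implausible, since (2/3)^18 is below 0.1%. I would then suspect an abnormal insertion, check whether both junctions amplify, and prefer another line.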